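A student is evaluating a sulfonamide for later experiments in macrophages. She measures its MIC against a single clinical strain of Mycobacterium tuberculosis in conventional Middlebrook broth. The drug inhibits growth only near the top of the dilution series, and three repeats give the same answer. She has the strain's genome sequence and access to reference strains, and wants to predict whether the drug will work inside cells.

Question 1. Why might her reproducible MIC predict poorly?

The broth omits vitamin B12, which intracellular bacteria seem to obtain. If her strain has faulty MetH, as CDC1551 does, B12 silences its spare methionine synthase, MetE. Methylfolate is then thought to accumulate unused, making the drug much more potent.

Question 2. What should she measure next?

She should check metH and test her strain beside a MetH-intact reference without B12, with B12, and with B12 plus 1 mM L-methionine. Light-protected cyanocobalamin starts at 1 µM and is increased until the MIC no longer changes. Every condition needs a growing drug-free control, since B12 alone may halt growth. She then divides the B12-free MIC by the MIC with B12.

Question 3. What would a large ratio in her strain alone mean?

It would indicate strain-specific sensitization, and persistence despite methionine would weigh against simple starvation. Intracellular evidence is limited, so she should compare treated and untreated macrophages in ordinary serum, counting both strains at 0 and 72 hours. Any general claim also requires activity against the reference.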